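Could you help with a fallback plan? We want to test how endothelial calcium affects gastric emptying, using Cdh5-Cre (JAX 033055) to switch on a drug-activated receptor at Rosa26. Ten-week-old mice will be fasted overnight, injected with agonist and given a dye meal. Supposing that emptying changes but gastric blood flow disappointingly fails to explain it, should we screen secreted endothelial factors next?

That screen would assume that your driver alone tells you which cells responded. A marker earns its reputation among the cells somebody examined, and elsewhere it can pick up others, whose behaviour is then misattributed. In the mouse abdominal cavity, for instance, the supposed macrophage marker CD115 also appears on apparent dendritic cells, which get counted as macrophages.

Your extra population is sensory neurons. This strain recombines in nearly all nodose and dorsal root ganglion neurons, although sympathetic stellate neurons stay negative. The promoter is probably active briefly in the embryo, and excision lasts for life. Since nodose neurons supply the stomach, your agonist could alter emptying through a reflex, leaving you hunting for an endothelial factor that doesn't exist.

I would first section both sensory ganglia from several untreated adults and stain for the receptor, NeuN and CD31. Count positive neurons, with vessels as your positive control. Then repeat the experiment with the same allele under Tie2-Cre (JAX 008863), which spares dorsal root neurons but also targets blood lineages. Check its nodose ganglia too, and confirm endothelial activity in both crosses. An effect confined to mice with recombined neurons would implicate those neurons, though endothelium might still contribute.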